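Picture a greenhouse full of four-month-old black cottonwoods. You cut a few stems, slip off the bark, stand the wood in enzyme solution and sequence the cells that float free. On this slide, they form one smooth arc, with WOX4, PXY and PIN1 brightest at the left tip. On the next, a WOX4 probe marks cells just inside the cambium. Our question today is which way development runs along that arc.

Most of you will say left to right. But where did the cambial initials go? Mostly into the bin, with the bark. Ray parenchyma stayed, and it also expresses those three genes. Your left tip could be where a lineage finishes. The probe cannot settle this, because rays pass through the very zone it stained. Even the smooth arc can hide two lineages, since ray and fusiform precursors look alike midway.

So establish the destinations first. Use a laser to collect fibers from transverse sections, and pitted vessels and rays from tangential ones. Take only central rays, since those at the edges overlap fibers. Sequence each type. Now ask which reference each cluster correlates with across all genes, and with which it shares the most upregulated genes. When the answers agree, assign the name. Only then look among the leftover clusters for separate ray and fusiform origins.

Laboratories have not all found the same thing, so test that left tip yourselves. And remember that arrows stay hypothetical until someone traces the lineages.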